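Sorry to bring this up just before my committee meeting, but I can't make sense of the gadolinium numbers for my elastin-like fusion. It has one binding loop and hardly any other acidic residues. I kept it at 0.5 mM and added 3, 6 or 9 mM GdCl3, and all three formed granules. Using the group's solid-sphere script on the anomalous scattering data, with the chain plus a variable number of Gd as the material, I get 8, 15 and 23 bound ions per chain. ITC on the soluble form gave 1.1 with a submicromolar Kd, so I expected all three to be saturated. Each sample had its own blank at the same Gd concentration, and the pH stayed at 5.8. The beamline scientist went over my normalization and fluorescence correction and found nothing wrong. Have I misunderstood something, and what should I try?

Your expectation is sound, and I suspect the script's model. It credits every Gd in a granule to the protein, including any accumulated salt, which a matched blank doesn't remove. Your counts track the added Gd and even exceed the 6, 12 and 18 available per chain, so they can't be real binding.

- Refit with three intermixed components: protein-Gd complex, a separate GdCl3 phase and water. Take bound Gd from the complex alone. Include Gd in the solvent and fix the total to what you added.
- Salt alone can't exceed that total, so also check the fixed concentration, density and units using simulated curves with one Gd per chain.
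- Pellet the granules at the measurement temperature and assay supernatant Gd and protein. One site without accumulated salt predicts about 2.5, 5.5 and 8.5 mM Gd if all the protein pellets. Assay the washed pellet by ICP and UV too, since scattering alone can't uniquely separate bound Gd from salt.

For the committee, quote the ITC value and describe the scattering counts as failing mass balance, with the model under review.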